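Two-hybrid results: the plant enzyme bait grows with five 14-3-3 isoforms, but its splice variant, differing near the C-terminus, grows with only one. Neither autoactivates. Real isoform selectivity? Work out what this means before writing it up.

I can't call this selectivity yet. My best guess is that the splice variant binds all five more weakly, or is less abundant or less phosphorylated in yeast, so only the strongest pairing clears the growth threshold. Lack of autoactivation doesn't address any of these possibilities.

First I'll check whether splicing removes or alters a candidate phosphosite, since plant 14-3-3 targets often bind near the C-terminus and the bait relies on yeast kinases. If the site survives with different neighbours, moderate losses in both phosphorylation and affinity could stop growth even though the phosphopeptide still binds all five. Then I'll blot both baits and all five preys, adding a Phos-tag gel of the baits with and without phosphatase. If the variant is scarce, I'll try a stronger vector or swap the fusions.

The quickest discriminating test is to spot tenfold dilutions of all ten pairs on histidine dropout plates with 0, 1, 5, 10 and 25 mM 3-AT, alongside quantitative β-galactosidase assays on three transformants each. If the surviving isoform is also the original bait's strongest partner and everything drops together, it's a threshold effect. If it holds steady while equally strong partners fall away, selectivity becomes credible. I'll also test that prey against an unrelated bait for stickiness, and mutate the candidate site to alanine.

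To claim selectivity, I'd want phosphopeptide affinities for both splice forms across the isoforms, or co-IP or split luciferase in Nicotiana benthamiana, though those two also depend on phosphorylation. Until then, I'll write: "The splice variant interacted detectably with one of the five isoforms that bound the reference form in yeast."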